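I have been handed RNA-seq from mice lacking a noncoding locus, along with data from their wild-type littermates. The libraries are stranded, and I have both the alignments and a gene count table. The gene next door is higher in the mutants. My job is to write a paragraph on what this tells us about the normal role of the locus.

Before claiming repression, I need to know whether the deletion removed termination signals. A surviving promoter, perhaps unannotated, could now send RNA into the neighbor, even a divergent one, and the table would count it as ordinary expression. I'll plot uniquely mapped coverage for each strand in both genotypes, through both flanking genes, using tissue where the locus is active and a scale that shows weak signal. Does anything that normally ends inside the deleted segment now reach the neighbor? If so, I'll report an effect of this allele and leave normal function unresolved.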